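Boil bacterial spores, and the liquid absorbs ultraviolet light at 270 nm, supposedly in proportion to the dipicolinic acid released. Other, unidentified substances absorb there as well. A mutant with hardly any of the acid can consequently pass for normal when read against plain buffer.

Something related troubles gels made from silk and tissue matrix. Rising fluorescence is taken to measure crosslinking, but the matrix glows too, and dims when the reagents go in, possibly through oxidation. Both assays assume that one substance has a wavelength to itself, when the sample supplies another contributor.

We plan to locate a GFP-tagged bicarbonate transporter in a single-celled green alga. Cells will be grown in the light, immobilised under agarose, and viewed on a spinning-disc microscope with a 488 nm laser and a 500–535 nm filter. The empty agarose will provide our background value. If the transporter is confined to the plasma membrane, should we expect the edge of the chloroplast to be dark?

Not necessarily. Empty agarose, like plain buffer, lacks the specimen's own contributors, and here the chloroplast is an obvious candidate. The fading matrix hides a real signal, but extra light at the chloroplast would err as the spores do, suggesting something that is absent. We might conclude that the transporter delivers bicarbonate across the envelope.

In leaf cells, autofluorescence can appear at these wavelengths as a chloroplast outline. A tidy ring is therefore no proof of GFP, and chlorophyll's red emission peak is no protection. Whether this alga does the same needs checking.

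Image the untagged parent, grown alongside, at identical power, gain and display settings. Then take both strains to an instrument that measures fluorescence lifetime or spectra. Compare the rim with unambiguous GFP, typically lasting 2–3 ns, and with unlabelled chloroplasts, which should decay faster. Until the rim is identified as GFP, report it as possible autofluorescence.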